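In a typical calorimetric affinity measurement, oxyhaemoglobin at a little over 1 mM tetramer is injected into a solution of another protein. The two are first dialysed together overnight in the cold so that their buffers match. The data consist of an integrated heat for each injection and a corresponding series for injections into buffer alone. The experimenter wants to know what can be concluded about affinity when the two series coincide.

Each injection gives approximately

q = V × ΔH × Δ[complex] + q(blank),

where V is the cell volume and ΔH is the binding enthalpy. The blank includes heat from tetramer dissociation. Coinciding series therefore imply that either ΔH or the amount of new complex is too small to detect.

Now [complex] = [H][P]/Kd, where H and P are free, functional binding sites on the two proteins. Blaming a large Kd assumes that those sites survived preparation. After millimolar oxyhaemoglobin spends a night without reductant, even at 4 °C, they may not have, probably because autoxidation products damage them.

The functional concentrations must therefore be secured first. Dialyse new samples of both proteins with fresh 1 mM β-mercaptoethanol and repeat, using that dialysate for the blank. Alternatively, promptly inject 600–800 μM partner into 20–40 μM haemoglobin, both freshly gel-filtered into the same buffer.

Support for this effect is narrow, so check whether a known binder distinguishes old from protected haemoglobin. Only afterwards should you probe ΔH by changing temperature, and weak binding by pull-down or NMR.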